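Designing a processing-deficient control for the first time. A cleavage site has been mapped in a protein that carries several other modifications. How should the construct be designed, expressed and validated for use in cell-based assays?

Make the smallest substitution that blocks cleavage, usually at P1, such as aspartate to alanine for a caspase. Design two or three versions, since some proteases tolerate single changes. Avoid altering modified residues or their recognition motifs, or introducing new acceptors such as serine or lysine. Different tags on each end, clear of targeting signals, let you follow both products.

Express mutant and wild type stably at matched, near-endogenous levels, ideally in knockout cells, alongside empty vector.

Trigger cleavage and confirm that the mutant stays intact without new fragments, using protease-inhibited wild type for comparison. Then check localization, stability, one cleavage-independent function and the other modifications, comparing full-length protein with full-length protein. A phenotype shared by two different resistant mutants is usually much more convincing. If one enzyme both cleaves and modifies your protein, as O-GlcNAc transferase does HCF-1, cleavage-site substitutions may all trap it, so disrupt its docking there instead and confirm by deleting the site.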